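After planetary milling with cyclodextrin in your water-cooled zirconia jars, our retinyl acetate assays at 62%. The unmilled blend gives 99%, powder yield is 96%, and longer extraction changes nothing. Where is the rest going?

Most likely it has degraded during milling, mainly by oxidation, with some isomerisation. Retinyl acetate is very vulnerable once spread over fresh surfaces in air, and impact points get hot even in cooled jars. Your blend and extraction results argue against poor extraction.

Compare the milled and unmilled chromatograms at 325 nm and around 280 nm. New peaks near the parent with similar spectra suggest cis isomers, while earlier peaks absorbing at shorter wavelengths suggest oxidation. The areas may not balance, because many products absorb weakly. Also rinse the jar and balls with solvent and assay that: at low loading, a sticky, drug-rich film could hide in the missing 4% of powder.

For the next run, load and seal under argon or nitrogen, work in amber light, and add about 0.5 to 1% BHT or tocopherol relative to the active. Try 200 to 250 rpm in five-minute bursts with ten-minute rests, since the compound melts just below 60 °C. Assay at 5, 15 and 30 minutes of milling, and store samples cold under inert gas. Check whether crystallinity disappears before content falls, since degraded powder can look like a good complex by DSC, diffraction and infrared.

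If recovery stays below about 90%, switch to kneading with aqueous ethanol under nitrogen, followed by vacuum drying in the dark. Freeze-drying or spray-drying also avoids the impacts, if you can get the compound into solution with your cyclodextrin. Compare the routes by assay.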